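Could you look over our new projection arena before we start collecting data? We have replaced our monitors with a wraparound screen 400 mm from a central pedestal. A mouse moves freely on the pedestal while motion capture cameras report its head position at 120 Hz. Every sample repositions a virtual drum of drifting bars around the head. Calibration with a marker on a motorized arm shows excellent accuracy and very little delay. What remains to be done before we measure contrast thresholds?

Your quick response could itself disturb the mice. Repositioning the drum swells the bars on one side, which can resemble looming. A startled mouse then displaces the drum again, and the two can oscillate even with accurate tracking. Projection leaves that feedback intact, and a motorized arm cannot reveal it.

1. Add lag deliberately. Place the drum at the average of the latest 80 positions, roughly 0.7 seconds, preloading the buffer with the first valid sample. Let bar drift and scored head angles bypass the average.
2. Spend most of your effort on live pilot sessions. Plot head and drum positions together, and widen the window stepwise until you no longer see jerks and shifts setting each other off. The starting duration has not been established as optimal.
3. Estimate the price as head offset divided by screen distance. A 12 mm offset at 400 mm alters spatial frequency by up to about 3%, which disappears as the mouse settles.
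4. Lock the window for all groups, and watch for renewed agitation whenever software, frame rate or latency changes.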